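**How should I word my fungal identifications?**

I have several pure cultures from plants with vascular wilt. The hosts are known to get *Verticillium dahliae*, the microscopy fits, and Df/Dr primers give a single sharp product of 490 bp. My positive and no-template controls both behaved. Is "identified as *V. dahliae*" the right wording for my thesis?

**Best answer:** For now, write "presumptive". *Gibellulopsis nigrescens* can match your hosts, microscopy and band, and those primers can also pick up *V. isaacii* and *V. longisporum* A1/D1. Your controls cannot reveal this. How often it happens is poorly established, but running known *G. nigrescens* DNA checks your own conditions.

To earn the name, sequence every isolate with ITS1/ITS4 and show that it clusters with *V. dahliae* among authenticated *Verticillium* and *Gibellulopsis* references. Then exclude *V. longisporum* by A1f/A1r PCR with a working positive control. If a clean sequence contradicts Df/Dr, believe the sequence.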